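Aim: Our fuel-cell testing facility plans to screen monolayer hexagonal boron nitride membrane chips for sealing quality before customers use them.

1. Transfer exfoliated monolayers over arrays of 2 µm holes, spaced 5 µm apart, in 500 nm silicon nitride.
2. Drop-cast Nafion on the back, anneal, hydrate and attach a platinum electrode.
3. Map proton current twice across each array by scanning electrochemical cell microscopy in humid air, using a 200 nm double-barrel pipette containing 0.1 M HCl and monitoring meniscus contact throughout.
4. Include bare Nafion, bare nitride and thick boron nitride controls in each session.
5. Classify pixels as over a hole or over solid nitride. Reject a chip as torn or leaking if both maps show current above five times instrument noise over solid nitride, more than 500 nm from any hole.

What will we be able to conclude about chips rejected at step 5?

Current over solid nitride needs a complete ionic path from the pipette to the platinum, and 500 nm of sound nitride does not provide one. Even a tear there would only expose an insulator. So I have to ask what carries charge sideways to a hole, and whether that requires any damage.

I don't think it does. Intact monolayer boron nitride passes protons, and these chips are hydrated and scanned in humid air. Water trapped against the hydrophilic nitride, or held in wrinkles, could carry those protons onward to the Nafion. Longer hydration could make this more likely, since once the Nafion conducts well, extra water adds little useful signal but may join isolated pockets into continuous paths. No point within a square array is more than about 2.5 µm from a hole's edge, so the paths can be short.

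Could it simply be a measurement artifact? Random noise is unlikely to exceed the threshold at the same place twice. A stable meniscus from a 200 nm pipette should not reach a hole 500 nm away, and contact monitoring should reveal gross spreading. A quiet bare nitride control would exclude general electrical leakage. But none of the controls excludes buried water. Bare nitride has no covered interface, and thick boron nitride blocks protons before they reach one. A persistent water path would also appear in both maps.

Meanwhile, the most damaging tear, one directly over a hole, could give a current approaching that of bare Nafion and still pass, because step 5 ignores those pixels.

I am therefore confident that rejection cannot establish that a chip is torn or leaking. It indicates a reproducible conducting path from a supported region, which may lie beneath a perfectly intact monolayer, though I cannot tell how often that will happen. I would record these chips as showing conduction away from the holes, and base the sealing verdict for all chips on a direct leak test with a species that intact boron nitride blocks, using a deliberately punctured chip to confirm that the test detects failure.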